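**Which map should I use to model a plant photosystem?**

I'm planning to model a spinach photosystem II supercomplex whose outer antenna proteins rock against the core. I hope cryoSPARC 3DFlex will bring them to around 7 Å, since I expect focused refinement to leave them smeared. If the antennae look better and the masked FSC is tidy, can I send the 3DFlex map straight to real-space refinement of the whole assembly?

**Best answer**

Plot the unmasked half-map FSC all the way to Nyquist first. Put it beside the tightly masked curve, and add both curves from a conventional focused refinement of the identical particles. Some 3DFlex reconstructions have spurious correlation at high resolution that you will never see in the masked plot. It may come from overfitted background noise. Look for a plateau or rebound unique to the unmasked 3DFlex trace.

Nicer antennae don't settle the question, because real gains in mobile regions can coexist with unreliable fine detail. If the unmasked traces are both clean, simply choose the better density.

If you do find that feature, dividing the work between the maps is a reasonable option, although I can't tell you it yields a superior model. Supposing it begins near 4 Å and your antennae reach 7 Å, low-pass the 3DFlex map to 8 Å. Fit only the antennae into it, using existing structures or predictions. Then build the core in the focused map, and give real-space refinement the focused map as its target for the whole assembly.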